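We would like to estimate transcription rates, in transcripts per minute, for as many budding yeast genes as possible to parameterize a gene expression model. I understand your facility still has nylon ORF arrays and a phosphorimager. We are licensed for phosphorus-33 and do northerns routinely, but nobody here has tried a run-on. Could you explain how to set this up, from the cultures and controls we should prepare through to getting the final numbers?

I would measure polymerase density by genomic run-on, then calibrate it to transcripts per minute. Pilot one culture first, then grow three in your model's conditions to an OD600 of 0.5, recording cell counts and doubling time. Allow about 5 × 10^8 cells per reaction and save an aliquot for mRNA abundance. Useful controls are empty and foreign DNA spots for background, and an rpb1-1 culture shifted to 37 °C for Pol II dependence.

Harvest quickly, permeabilize in ice-cold 0.5% sarkosyl for 20 minutes, spin and drain thoroughly. Resuspend to 300 µl in 20 mM Tris pH 7.7, 200 mM KCl, 32 mM MgCl2, 2 mM DTT, 0.5 mM each of ATP, CTP and GTP, and about 150 µCi of alpha-33P UTP. Incubate for five minutes at 30 °C, stop with ice-cold water and pellet. Extract with acid phenol and glass beads, precipitate with LiCl, and count before committing a membrane, aiming for roughly 10^7 dpm or more.

Prehybridize, then hybridize in about 5 ml for 40 to 48 hours at 65 °C. Wash as for a stringent northern and take short and long exposures, around one and five days. Keep the membranes damp so they will strip, then hybridize each with random-primed genomic DNA.

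Subtract background, divide by the genomic signal and correct for uridine fraction. This gives relative density, so don't divide by length again. Run-on labeling can still inflate short genes relative to long ones. The bias may vary by platform, so check against coding-region Pol II ChIP data from matching conditions, which lack that labeling step. Convert both log2 datasets to z-scores and fit lowess curves against ORF length (20% span), separately for each probe design, such as whole ORFs and 3' fragments. If run-on falls more steeply, subtract the run-on curve minus the ChIP curve from each run-on z-score, then restore the original standard deviation and mean and undo the log.

Scale to absolute rates using many genes with reliable copy numbers and half-lives, for which rate equals copies per cell × ln 2 × (1/half-life + 1/doubling time). This assumes uniform elongation speed, and your model should allow at least twofold uncertainty in scale.

If you are modeling standard growth in rich medium, published rates may suffice. If you have sequencing access, a six-minute 4-thiouracil pulse with spike-ins covers weak genes better and avoids the elongation assumption.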